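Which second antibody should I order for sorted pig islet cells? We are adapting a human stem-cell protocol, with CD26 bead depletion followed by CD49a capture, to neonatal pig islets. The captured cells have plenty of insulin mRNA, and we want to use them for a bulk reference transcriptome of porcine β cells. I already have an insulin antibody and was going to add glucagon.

Order somatostatin. In human stem-cell islets, this sort can retain δ cells with the β cells. Insulin plus glucagon would leave them unnamed, and their transcripts would enter your reference. Findings are inconsistent even in human cultures, and pig tissue may differ, so measure it directly. Stain sparsely plated cells for insulin and somatostatin with DAPI, and count several hundred. Divide the insulin-only and somatostatin-only counts by total nuclei to estimate β purity and δ content. If the latter is sizable, describe your reference as β-enriched with δ cells.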